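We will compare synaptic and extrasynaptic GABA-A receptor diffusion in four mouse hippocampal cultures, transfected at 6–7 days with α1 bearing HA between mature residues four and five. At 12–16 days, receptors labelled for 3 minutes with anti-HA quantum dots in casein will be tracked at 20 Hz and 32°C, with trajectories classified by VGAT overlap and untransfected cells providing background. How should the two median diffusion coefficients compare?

Consider what one of your tagged α1 subunits goes through. It has five to ten days to assemble with native β and γ subunits and reach the surface, while inhibitory synapses form. The tag sits at the extracellular N-terminus, away from the intracellular regions involved in anchoring. In open membrane the receptor diffuses fairly freely, and at a synapse it meets gephyrin and a crowd of other proteins that slow and confine it.

Could expression make it unrepresentative? Surplus receptors might fill the scaffold sites and leave mobile ones passing through synapses. But α1 needs endogenous partners to leave the endoplasmic reticulum, which limits the surface excess. To erase the difference, nearly all synaptic tracks would have to come from unhindered receptors, which is unlikely at moderate expression. Your untransfected cells only test labelling specificity, so it is sensible to avoid neurons with very strong, unclustered labelling.

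The receptor then spends three minutes meeting quantum dots in casein, followed by washing and imaging at 32°C. In physiological saline, that is brief and mild, and it should remain mostly on the surface over a short recording. The bulky dot does make entry into the cleft harder, and optical overlap with VGAT will include some receptors just outside the synapse. Both effects should narrow the measured difference, but receptors still linger at synapses for seconds or longer, which 50 ms frames readily capture.

You should find a lower median diffusion coefficient for synaptic than for extrasynaptic receptors, probably by around twofold or somewhat more. As rough estimates, expect 0.01–0.04 µm²/s at VGAT puncta and 0.03–0.1 µm²/s outside them, with broadly overlapping distributions and more confined synaptic tracks. The direction should be more dependable than the absolute values.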